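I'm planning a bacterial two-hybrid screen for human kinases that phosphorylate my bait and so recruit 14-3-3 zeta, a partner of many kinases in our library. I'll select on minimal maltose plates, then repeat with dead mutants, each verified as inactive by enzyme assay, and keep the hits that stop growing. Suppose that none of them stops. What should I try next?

Most people would suspect residual activity in the mutants, but your enzyme assays cover that.

I'd look instead at your reliance on one final output to judge one missing ingredient. If the output has another source of support, the ingredient seems to do nothing. Non-replicating HIV particles opened with too little of the peptide melittin still make DNA without the capsid stabiliser IP6, possibly because leftover membrane steadies the core instead.

Your extra support could be the kinase protein itself, linking bait to prey. That probably happens in yeast, and in bacteria it is only a suspicion, but it would make a useful screen look like a failure.

Keep the reproducible, prey-dependent hits as undetermined, since colonies with a dead kinase don't exclude phosphorylation by the active one. To settle it, express your bait in mammalian cells alongside active kinase, dead kinase or empty vector, with expression matched. Stain the immunoprecipitated bait for phosphate relative to total protein, and measure how much of the input bait immobilized 14-3-3 captures. Pursue any kinase whose active form beats both controls in both assays.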